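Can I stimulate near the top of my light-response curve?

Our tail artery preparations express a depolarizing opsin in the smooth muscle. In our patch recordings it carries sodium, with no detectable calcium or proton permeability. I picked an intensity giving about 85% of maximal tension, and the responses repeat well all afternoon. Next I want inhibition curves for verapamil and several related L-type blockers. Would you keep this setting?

Best answer: I would keep it. The reason to insist on dim light with ChR2(H134R) is that it passes calcium and protons, so strong illumination alkalinizes cells and apparently feeds contraction even when L-type channels are blocked. Your opsin passes neither ion. It depolarizes the muscle and leaves calcium entry to the native pathways, which makes a strong, repeatable response a sensible starting point. Build your inhibition curves as planned, with the usual vehicle and nifedipine controls, and express each plateau relative to its response before drug.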